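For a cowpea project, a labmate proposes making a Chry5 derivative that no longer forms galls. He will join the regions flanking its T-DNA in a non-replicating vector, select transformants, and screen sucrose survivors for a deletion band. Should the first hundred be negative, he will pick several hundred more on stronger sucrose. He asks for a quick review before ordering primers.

Ordinary suicide-vector exchange relies on a first crossover, and at the Chry5 T-DNA that crossover can be undetectable. His contingency would add weeks of picking without doing anything to produce it.

He should respond to a stall with three checks. A no-DNA plate should stay empty, a replicating plasmid with the same resistance should give plenty of colonies, and junction PCR should reveal whether donor colonies are integrants. Faulty selection or delivery needs fixing, and real integrants can proceed normally.

When the controls pass and integrants are missing, a marked replicating donor can recover this deletion. It carries sacB and a red chromoprotein on a border-free pVS1 backbone, with an FRT-flanked cassette of spectinomycin resistance and GFP between 1-kb arms. He would grow about eight transformants separately overnight without antibiotics, then plate on M9 with spectinomycin and 10% sucrose. Green colonies without red go to PCR across both arms, and Flp then removes the cassette, leaving one scar.

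I recommend replacing the extra screening with this route and ordering its primers now.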